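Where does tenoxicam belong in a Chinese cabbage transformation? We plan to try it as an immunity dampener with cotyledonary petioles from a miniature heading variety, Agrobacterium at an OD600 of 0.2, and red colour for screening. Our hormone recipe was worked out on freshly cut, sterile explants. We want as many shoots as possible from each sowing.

You are trying to limit a reaction to an event that you control, so you can act before, during or after it. Acting during it feels natural, but the reaction may start faster than the treatment can work. Here the event is inoculation, and dosing then would leave you with the usual heavy loss of shoots and little reason to trust the drug.

Give it to the donor seedlings, at 50 µM in the germination medium, and omit it thereafter. That yields roughly 40% more shoots in this crop, probably by lowering defences early. Treatment during co-cultivation or shoot induction doesn't help. Evidence is limited, so include solvent-only seedlings.

Your hormone recipe also predates infection, which both suppresses regeneration and raises the NAA optimum. Keep cytokinin fixed, try your present NAA level and several higher ones on inoculated petioles, and choose by shoots per explant at 25–30 days.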